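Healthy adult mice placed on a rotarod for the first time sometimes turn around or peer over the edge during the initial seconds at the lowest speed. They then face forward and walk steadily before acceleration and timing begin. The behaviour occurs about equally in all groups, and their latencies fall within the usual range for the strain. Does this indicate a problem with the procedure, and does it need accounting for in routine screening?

No, this is normal exploration of an unfamiliar apparatus, and it needs no correction in routine screening. The mice are walking steadily before timing begins, the groups behave alike, and the latencies are typical for the strain, so there is no reason to exclude animals, repeat trials or add a covariate.

Just keep the start consistent. Place each mouse on the rod at the lowest speed, usually 4 rpm, and begin acceleration and timing once it has walked facing forward for a few seconds. Writing that criterion into the protocol helps different operators start trials the same way. Otherwise, carry on as you are.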